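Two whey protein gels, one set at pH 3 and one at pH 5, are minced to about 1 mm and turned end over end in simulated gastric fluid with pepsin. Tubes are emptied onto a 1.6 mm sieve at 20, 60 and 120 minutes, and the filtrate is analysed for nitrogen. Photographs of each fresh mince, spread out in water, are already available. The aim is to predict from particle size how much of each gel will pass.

Start from what reaches the mesh. A sieve sorts whatever moves as one body. Acidic whey mince is sticky, and gentle tumbling can leave its clumps intact, whereas equally fine pH 5 mince passes freely. A clump of n fragments of diameter d spans at least d × n^(1/3), so eight 1 mm fragments span 2 mm or more. Spreading them in water erases that size, and fresh mince cannot show what happens during tumbling. The existing photographs therefore risk overpredicting passage.

It follows that you must image undisturbed digesta first. At each time, gently pour a separate tube into a wide dish and photograph it immediately, undiluted and unrinsed. Tilt the dish to see what moves together. With watershed splitting off, calculate each object's diameter as 2√(area/π), and report the share of total area above 1.6 mm.

Then disperse and rephotograph. An intact-to-dispersed ratio of area-weighted median diameters above one, beyond replicate scatter, suggests clumping. This pairing is untested, so pilot it, using the pH 5 gel to gauge accidental overlap.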